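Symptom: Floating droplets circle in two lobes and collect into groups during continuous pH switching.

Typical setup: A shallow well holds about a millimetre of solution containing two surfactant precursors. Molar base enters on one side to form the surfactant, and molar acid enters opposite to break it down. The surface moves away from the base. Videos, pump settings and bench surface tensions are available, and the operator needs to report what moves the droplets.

A quick verdict of Marangoni flow may credit the surfactant with circulation that the feeds produce without it. The grouping and the circling can have different causes.

1. Estimate the competing speeds from depth h, width L, viscosity μ and feed rate Q. Pumping gives Q/(hL), a density contrast gives Δρgh³/(48μL), and a tension contrast gives Δγh/(4μL). With molar feeds, buoyancy can approach a millimetre per second, while slow pumping gives micrometres per second. Use bench Δγ only as a ceiling, because the difference across the working surface can be far smaller.

2. Retain all candidates whatever the flow direction. A simple overturning cell carries the surface toward the denser feed, but a round well with an outlet and two dense inflows may behave differently.

3. Run the most informative control. With both feeds on and depth and rate fixed, omit one precursor, then the other. Anything that persists in both runs does not require the product.

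4. Exchange the inlets. The pattern should follow the solutions.

5. Substitute water for each feed, then for both. Water alone may produce lobes. This substitution removes chemistry and density contrast together, so it cannot separate them.

6. Keep two records for every run. Map circulation by particle image velocimetry over about two minutes, and note where groups form and disperse. If only grouping disappears on omission, assign grouping to the surfactant. Compare speeds as well, since it may still add to the flow.

7. Test buoyancy directly, because it is plausible but unproven while neutralisation heat, salt gradients and any emulsifier remain. Use an additive with little surface activity to match both feeds to the bath or reverse the contrast. Buoyant flow should weaken or reverse.

The concern is smaller with dilute feeds, matched densities or much thinner films. A brief surge after one dose of base can be truly surfactant-driven.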